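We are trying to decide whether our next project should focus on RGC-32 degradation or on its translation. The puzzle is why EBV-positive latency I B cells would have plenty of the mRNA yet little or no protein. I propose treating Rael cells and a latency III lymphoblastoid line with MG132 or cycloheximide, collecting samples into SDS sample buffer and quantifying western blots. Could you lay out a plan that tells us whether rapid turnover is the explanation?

An empty RGC-32 lane from these cells can conceal protein that is really there when the lysate is made in standard 4% SDS buffer. You would then have no starting band for a chase, and blank lanes with and without MG132 would tell you nothing about turnover. Adding 300 mM NaCl makes the latency I band visible and the latency III band stronger, so build the whole experiment on that.

1. Prepare sample buffer containing 300 mM NaCl, 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 5% β-mercaptoethanol and 0.01% bromophenol blue. Use it for both lines, every treatment and every time point.
2. Set your exposures using untreated cells. Rael will still give only a faint band, so it will need a longer exposure than the lymphoblastoid line.
3. Treat matched cultures with MG132 or vehicle for a few hours, then lyse equal cell numbers. Probe for the short-lived protein MYC too, since its accumulation shows that the inhibitor worked.
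4. Add cycloheximide to separate cultures and harvest at time zero and at intervals afterwards. MYC should fall quickly. Monitor viability and finish before the cells start to die, so that death is not mistaken for turnover.
5. Run equal cell equivalents with a loading control, keeping each time course on one blot, and quantify unsaturated bands.
6. Subtract background, correct for loading and divide each value by its time-zero value. If the band decays, plot the natural logarithm against time. For a slope of −k, the half-life is ln(2)/k. Repeat with independent cultures.

If RGC-32 disappears faster in Rael and builds up with MG132, pursue degradation. If the faint band holds steady through the chase and fails to accumulate while MYC responds to both drugs, direct the project towards translation.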